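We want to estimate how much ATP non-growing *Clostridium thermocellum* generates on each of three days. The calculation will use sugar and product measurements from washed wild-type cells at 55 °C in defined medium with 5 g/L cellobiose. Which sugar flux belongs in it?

ATP production follows fermentation, which ends about a day after nitrogen removal, with roughly half the sugar left. Sulfur restriction allows fermentation without growth, though its advantage awaits a matched test. Keep urea, omit sodium sulfate, lower cysteine to 0.01 g/L and wait about one doubling.

Consumed cellobiose, C, is then either fermented, F, or released as glucose, G, at two molecules apiece. In moles, C = F + G/2, so F = C − G/2.

Because fermentation still slows, calculate F per biomass per hour separately for each interval, and use those fluxes to estimate ATP.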